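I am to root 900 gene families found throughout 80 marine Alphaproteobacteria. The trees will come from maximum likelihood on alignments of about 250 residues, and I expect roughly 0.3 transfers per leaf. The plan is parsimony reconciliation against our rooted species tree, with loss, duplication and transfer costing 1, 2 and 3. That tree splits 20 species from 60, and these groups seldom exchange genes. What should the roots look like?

Each root will be chosen for having the cheapest history, and one permitted event can explain almost any disagreement between trees. When an explanation is that flexible, wrong candidates may fit as easily as right ones. That is probably the trouble with inexpensive transfers, although the explanation is untested.

Here both real transfers and mistakes in my trees will supply disagreements. I couldn't deduce the direction of the error, but it is known: heavy transfer drives reconciliation roots toward the tips. So I expect many roots that separate a leaf or two from everything else, and I could mistake those leaves for ancient lineages.

My instinct is to discount transfers because they are common, but rooting improves with a higher price even then. Any reconciliation rooting I do should use 1/2/5. Even that is preferable only up to about 0.05 transfers per leaf, or 0.1 with nearly flawless trees.

I'll therefore root everything by minimal ancestor deviation (MAD), which uses branch lengths, and reconcile those trees to count transfers. Above the threshold, the MAD root stays. As an indirect check, I'll divide the smaller root clade's leaf count by the larger's, which across families should come out near one third.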